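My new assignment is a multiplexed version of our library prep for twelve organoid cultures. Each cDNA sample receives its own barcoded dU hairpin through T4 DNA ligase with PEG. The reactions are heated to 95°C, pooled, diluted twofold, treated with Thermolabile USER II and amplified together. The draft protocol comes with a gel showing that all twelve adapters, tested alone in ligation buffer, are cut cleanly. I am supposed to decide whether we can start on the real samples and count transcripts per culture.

What catches my eye is that nothing on that gel has been through a ligation. Free hairpins cut well in this buffer, yet ligated product in the heated reaction is only about one-tenth cleaved, even after twofold dilution. Pooling merely combines twelve such mixtures, and I doubt that extra PCR would bring back the missed molecules.

So the pool goes over a silica column for short single strands first, with binding reagents scaled to its volume and the load kept within capacity. I will take it off in 16 µL of water and digest with 2 µL of USER II plus 2 µL of 10× CutSmart at 37°C for 15 minutes. A small handling loss is worth getting most hairpins open. Another column will remove the clipped adapter before I retitrate PCR. I must also verify that every design has its dU in the stem, since loops cut worse.

I have no direct evidence for pooled reactions, so a defined-length mimic will go through the whole procedure first. From equal loads on a denaturing gel, I will calculate cleavage as 1 − (treated ligated band / untreated ligated band).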